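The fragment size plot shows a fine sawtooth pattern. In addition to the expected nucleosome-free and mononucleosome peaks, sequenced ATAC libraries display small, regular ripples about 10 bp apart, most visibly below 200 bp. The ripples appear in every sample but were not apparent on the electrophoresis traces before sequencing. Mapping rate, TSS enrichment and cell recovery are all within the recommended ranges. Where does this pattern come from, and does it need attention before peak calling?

The ripples are normal and need no correction before peak calling. They reflect the helical pitch of DNA, about 10.5 bp per turn, and are a familiar feature of good ATAC libraries.

When DNA lies against a histone surface or another bound protein, one face of the helix is shielded and the other is exposed. Tn5 can insert most easily where the exposed face comes round, once per turn. Each fragment needs two insertions, so some lengths are favoured at intervals of roughly 10 bp. The effect is clearest below 200 bp, where both cuts can fall on or near the same nucleosome. Longer fragments span linkers of variable length, which blurs the phasing.

You didn't see it on the electrophoresis traces because those instruments generally smooth over such closely spaced, small differences in a complex library, whereas paired-end alignment measures each insert to the base. When comparing the two plots, remember that the trace includes roughly 130 bp of adapters, and that sequencing favours shorter molecules, so both the positions and heights of the main peaks will differ.

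With your other metrics in range, carry on as usual, without smoothing or filtering fragment sizes to remove the pattern. Remove duplicates, mitochondrial reads and poorly mapped reads if your pipeline hasn't already done so. For insertion-centred peaks, a common MACS2 setup is BED input with --nomodel --shift -100 --extsize 200 --keep-dup all and the appropriate genome size. If you'd rather pile up whole fragments, use -f BAMPE without the shift and extension. Exclude blacklist regions afterwards, and for single-cell data, call peaks per cluster and merge them so that sites specific to rare populations aren't lost.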